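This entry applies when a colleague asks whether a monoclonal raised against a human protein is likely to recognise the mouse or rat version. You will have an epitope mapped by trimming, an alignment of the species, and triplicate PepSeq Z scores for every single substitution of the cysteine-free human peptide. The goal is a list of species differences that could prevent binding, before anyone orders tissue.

The usual approach is to look up each species difference and flag any lowered score, but scores also fall at residues the antibody never touches.

1. Group variants outside the epitope by introduced amino acid. This separates residue effects from position effects.
2. Calculate median cysteine-variant Z divided by wild-type Z in those flanks. Expect a ratio below one, because lone cysteines generally depress enrichment here, despite their potential to form dimers. Few antibodies support this default, so verify it.
3. Record the range of the other flanking scores. They can swing widely either way, so a change within that range is weak evidence of a contact.
4. For a strongly enriched parent, mark positions where at least 12 of 19 replacements give mean Z below 5. Requiring a majority stops cysteine from deciding the call.
5. Flag species differences that abolish signal at marked positions inside the trimmed epitope. Treat an isolated cysteine loss as unresolved, since it may reflect the assay.
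6. Test the actual protein, because these peptide effects may not carry over.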